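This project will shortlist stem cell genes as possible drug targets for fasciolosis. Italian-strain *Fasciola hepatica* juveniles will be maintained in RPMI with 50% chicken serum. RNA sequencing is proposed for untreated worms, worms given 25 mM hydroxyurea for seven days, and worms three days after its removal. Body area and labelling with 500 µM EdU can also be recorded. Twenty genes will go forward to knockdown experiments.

The conventional analysis keeps genes that fall under hydroxyurea and rebound once growth resumes, but here growth resumes without a matching recovery in proliferation. Treatment cuts labelled nuclei roughly sevenfold, and they are still scarce three days later, when area has risen by about a fifth. A rebound filter could therefore exclude real targets.

**Primary screen.** We will first compare drug-free worms with and without 50% chicken serum. We will proceed if serum raises the presumed neoblast markers *nanos* and *ago-2* at four days and gives several times more labelled nuclei after seven days in EdU. Genes higher in serum become candidates. This screen is usable, although it has no proven advantage over hydroxyurea, and residual division without serum may hide some genes.

**Drug calibration.** At the end of treatment and on days three and seven after washout, we will measure both markers and 24-hour EdU labelling beside age-matched untreated controls. Recovery beyond three days cannot yet be predicted.

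- If labelling and markers return, rebound becomes a requirement.
- If both remain low, we will first lower the dose and recalibrate. Effects appear from 10 mM, with no dose yet known to be reversible. If we retain 25 mM, we will provisionally advance genes that fall and stay low, an untested criterion.
- If markers persist without labelling, localisation in untreated worms replaces the drug filter.

**Confirmation.** Because serum also drives general growth, candidates must co-localise in situ with a 24-hour EdU pulse. Longer exposure can label differentiated descendants.

Why would worms grow while labelling stays low? The cause is unknown. The drug may kill the neoblast-like cells, or they may survive in arrest, perhaps aggravated by EdU, while other cells enlarge. Survivors could retain their transcripts, which makes demanding sustained loss risky too.

We will therefore choose the twenty targets from genes confirmed in situ, rejecting none for failure to rebound unless calibration shows both labelling and markers returning.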